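An inhibitor that changes two processes gets both changes booked to the one on its label. Today's reading had a clear case. Membrane-damaging amyloid clusters form either from free protein or on fibrils. A chaperone that blocks the fibril route also neutralises finished clusters, so those made from free protein get assigned to fibrils. Any readout fed by several routes is open to this.

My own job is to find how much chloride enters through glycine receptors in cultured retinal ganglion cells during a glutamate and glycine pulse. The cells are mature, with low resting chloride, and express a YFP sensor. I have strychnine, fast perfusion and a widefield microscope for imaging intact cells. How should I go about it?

Subtracting the strychnine response would repeat the amyloid accounting. Strychnine is my chaperone, and its second effect would be on voltage: closing glycine receptors removes a shunt that restrains glutamate's depolarization. The error would run the other way, though, since extra depolarization pulls chloride through whatever remains open. I could underestimate the receptors, or see a larger signal and blame acid. Strychnine can enlarge the response in hippocampal neurons; in these cells it's only a suspicion.

Since blocking a chloride route can raise chloride, I'll record strychnine alone, agonists alone and both together. I'll repeat with gluconate replacing all but about 8 mM of external chloride. An increase that vanishes supports influx, while one that persists suggests pH or optics. Then I'll run the same three conditions in current clamp, to see whether the pulse depolarizes further with strychnine present.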